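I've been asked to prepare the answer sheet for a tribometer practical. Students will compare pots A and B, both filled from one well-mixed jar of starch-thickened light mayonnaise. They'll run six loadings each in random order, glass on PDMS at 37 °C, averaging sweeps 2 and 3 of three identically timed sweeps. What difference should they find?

Most people would ask about drift over the afternoon, but randomising turns that into scatter.

What catches my eye is that successive states of a sample become one figure, which can bury a contrast present in just one state. Thickened light mayonnaise loses friction faster than full-fat, so comparing those would require keeping sweep 1 and averaging each sweep separately across loadings.

For anything to be buried, though, the materials must differ at some stage. These come from the same jar and receive the same treatment. Friction will probably fall between sweeps, but equally for A and B, so the expected difference is zero whichever sweeps are used.

I'll leave the procedure alone, with one averaged curve per loading, and write that the pots should agree within the scatter between loadings.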